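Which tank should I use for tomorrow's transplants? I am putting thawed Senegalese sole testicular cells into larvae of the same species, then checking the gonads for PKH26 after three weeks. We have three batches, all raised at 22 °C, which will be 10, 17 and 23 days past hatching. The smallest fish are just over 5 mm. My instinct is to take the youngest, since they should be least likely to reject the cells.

Yes, take the youngest batch. That instinct causes trouble when it leads people to inject sole that have yet to approach metamorphosis, such as 4 mm larvae around day 6. Incorporation in those fish tends to be less than half what it is when metamorphosis begins.

Your youngest will be ten days old, raised at 22 °C and close to 5.2 mm, which already puts them at the recommended stage. There is no reason to delay. The other two tanks will be finishing metamorphosis or past it, and would probably give fewer positives.

Pick the larvae under the microscope as usual, keeping any with slight eye migration and leaving out any that have fully settled. Give them one minute in 75 mg/L MS-222 in seawater, inject about 13 nL, and rear replicate batches at about 20 °C with uninjected siblings alongside. When you score them, divide those with gonadal label by the total examined. Something near a quarter is a reasonable expectation, though the evidence is slim and your own counts will be the better guide.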